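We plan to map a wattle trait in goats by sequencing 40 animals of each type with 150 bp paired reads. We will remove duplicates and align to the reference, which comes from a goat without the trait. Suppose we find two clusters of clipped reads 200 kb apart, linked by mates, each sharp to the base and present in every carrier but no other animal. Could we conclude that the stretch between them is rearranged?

Consider what the aligner is being asked to do. It must place short fragments of one genome on another that may not contain them. When a fragment has no true home, it can be assigned to a similar repeat elsewhere, with the unmatched remainder clipped. The similarity always ends at the same base, and only individuals with the extra sequence supply such fragments, so the false signal is both sharp and perfectly associated.

Your reference goat lacks the trait and might also lack the DNA responsible. One cluster could then mark a modest insertion, and the other an untouched repeat that collects its reads. You would report a 200 kb rearrangement and pursue genes that were never disturbed. This happens in cattle, though how often is unknown, so in your goats it is a possibility to test.

Such clusters need not be breakpoints, and you could conclude only that trait-associated clipped reads map there. To go further, amplify each site separately by long-range PCR from homozygous carriers and noncarriers, using primers in cleanly aligned flanks, and sequence the products with long reads. A site that matches the reference in carriers is probably intact. Splice any new allele into the reference and remap all 80 goats. If that allele explains the whole pattern, both clusters should disappear.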